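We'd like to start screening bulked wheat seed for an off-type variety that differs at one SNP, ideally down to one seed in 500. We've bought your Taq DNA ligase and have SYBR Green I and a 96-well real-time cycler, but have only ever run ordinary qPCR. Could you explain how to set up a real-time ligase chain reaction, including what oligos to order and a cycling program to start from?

Preamplify the SNP region with genome-specific PCR primers to exclude wheat's homoeologues, then purify and dilute about 1,000-fold.

Order four oligos, two abutting on each strand, one melting near 65°C and its neighbour near 70°C. End both upstream oligos on the off-type base at their 3' ends, and have both downstream oligos 5' phosphorylated.

Try 20 µL containing the ligase's NAD buffer, 50 nM each oligo, 20 units ligase, 0.5× SYBR and 1 µL template. Run 95°C for 2 minutes, then 35 cycles of 94°C for 15 seconds, 62°C for 30 seconds and a read near 75°C, adjusted by melt curve so only ligated product stays paired. Keep the read as brief as your cycler reliably allows, since false ligation probably continues there. The lower-melting oligos help limit it.

Pure seed eventually gives signal too, so check that a 1:500 mixture consistently crosses earlier than pure-seed and water controls. If they overlap, shorten the 62°C step towards 6 seconds or, failing that, screen 100-seed pools.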